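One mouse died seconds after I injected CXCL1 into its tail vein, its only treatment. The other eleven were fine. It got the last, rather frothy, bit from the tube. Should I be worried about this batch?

The batch is very probably fine. Death within seconds of a frothy injection, with eleven others unaffected, points to an air embolism. Aggregated protein in the dregs is a less likely cause.

Next time, make about 20 percent extra so you never need the last drops. Mix gently without vortexing, especially if there is BSA carrier, and spin briefly to collapse any foam. Draw from below the surface, clear all bubbles from the syringe and hub, and inject slowly.

Record the death and tell your vet it was a suspected air embolism. I'd keep using the batch, but stop and check the concentration and a fresh vial if another mouse reacts to a bubble-free dose.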